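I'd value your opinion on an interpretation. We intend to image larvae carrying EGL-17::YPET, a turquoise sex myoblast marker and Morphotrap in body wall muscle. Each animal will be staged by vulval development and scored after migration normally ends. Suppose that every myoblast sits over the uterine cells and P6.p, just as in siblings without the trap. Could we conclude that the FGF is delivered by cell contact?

Most people would worry about scoring before migration has finished, but your developmental staging takes care of that.

The weak point is that you would infer the removal of a signal from the presence of something designed to remove it. A binder can recognise a tag and still fail to collect a particular protein bearing it. The unchanged outcome then says nothing about the need for that protein to travel.

Your muscles would be that ineffective collector. Morphotrap works there for Wnt, yet gathers no visible EGL-17::YPET and leaves myoblasts correctly placed. The reason is unknown. You would be arguing for contact delivery of a ligand that does need to disperse.

To test this properly, insert one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, which puts the EGL-17 receptor isoform on muscle. Use spinning disk imaging to confirm that your tagged ligand accumulates on muscles near its source, and is absent from them in controls. Only about half the myoblasts will be displaced, so normal cells need careful reading even then. Quantify ligand within the outlines of correctly positioned cells in both strains at matched stages. You should find less with the sink, even where migration succeeded.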